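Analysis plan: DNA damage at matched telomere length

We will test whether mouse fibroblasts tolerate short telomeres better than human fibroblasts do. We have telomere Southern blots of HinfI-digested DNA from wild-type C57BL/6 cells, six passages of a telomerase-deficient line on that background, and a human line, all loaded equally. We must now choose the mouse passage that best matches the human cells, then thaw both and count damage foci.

Subtract the subtelomeric DNA before choosing a passage. Mouse HinfI fragments carry roughly 10 kb of it, against a few kilobases in humans, so matching raw lengths would select mouse cells with much shorter repeats and confound the damage comparison.

For each mouse lane, use background-subtracted intensities ODᵢ at lengths Lᵢ to calculate signal I = ΣODᵢ and mean length M = I/Σ(ODᵢ/Lᵢ). Fit M = S + kI within each gel and check linearity. The zero-signal intercept S estimates subtelomeric length. Choose the passage whose M − S matches, within uncertainty, the human length after its own correction.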